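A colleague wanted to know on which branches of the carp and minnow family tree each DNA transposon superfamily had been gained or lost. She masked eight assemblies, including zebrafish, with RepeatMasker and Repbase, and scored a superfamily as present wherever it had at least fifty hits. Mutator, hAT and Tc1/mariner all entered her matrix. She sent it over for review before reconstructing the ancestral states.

Mutator in fish stands out, because Repbase has carried zebrafish Mutator entries with no recognisable Mutator transposase. Hits inherit their library entry's name, so one wrong name could clear her threshold in every species and invent an ancestral gain. Before reconstructing anything, she should translate each contributing consensus in six frames and align it with trusted transposases, excluding the entries under test. The three catalytic DDE residues and their surrounding blocks should line up. Where no family qualifies, she should record "none confirmed" and code the state as unknown, since absence is unproven.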